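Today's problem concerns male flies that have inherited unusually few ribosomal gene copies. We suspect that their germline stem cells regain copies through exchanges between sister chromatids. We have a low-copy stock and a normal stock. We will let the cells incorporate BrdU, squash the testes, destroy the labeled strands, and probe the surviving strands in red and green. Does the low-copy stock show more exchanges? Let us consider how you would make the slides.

Most of you would reach for the everyday squash fixative, 45% acetic acid with 2.2% formaldehyde. Unfortunately, a few minutes in it can make probes bind to chromosomes that never saw BrdU. The acid probably breaks DNA, giving our exonuclease entry to the strand we meant to keep. You could score a false exchange or overlook a true one.

If you write down one thing, make it this: fix in 13% acetic acid with 4% formaldehyde for four to five minutes. Working quickly with the stronger acid is no safeguard. A milliliter takes 620 µL water, 250 µL 16% formaldehyde and 130 µL glacial acetic acid.

Now we go to the bench. These cells divide roughly every 12 hours, and you feed BrdU for 16–18 hours to cover one S phase. Keep 1 mM EDTA in everything except the exonuclease reaction and the rinse before it. Give the testes five to ten minutes in 0.5% sodium citrate, then your gentler fixative. Squash them, freeze in liquid nitrogen, flick off the coverslip, dehydrate in ethanol and dry.

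Next you rehydrate and give RNase A 15 minutes at 37°C. Postfix with 4% formaldehyde in PBS, then dehydrate and dry again. Fifteen minutes in Hoechst 33258 at 0.5 µg/mL, followed by 5,400 J/m² of 365 nm light, nicks the new strands. Exonuclease III, at 3 U/µL for 15 minutes at 37°C, removes them. Wash, allow ten minutes in room-temperature 50% formamide/2× SSC, and dehydrate through cold ethanol. Denature the probes alone, chill them, and hybridize at 37°C for 16 hours.

When can you believe the picture? Sisters without an exchange should be one red and one green, and identically processed flies given no BrdU should be dark. If they glow, try less acid until they stop, keeping the spreads legible. Our 13% comes from bench experience with this tissue and is no proven optimum, so always run that control.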